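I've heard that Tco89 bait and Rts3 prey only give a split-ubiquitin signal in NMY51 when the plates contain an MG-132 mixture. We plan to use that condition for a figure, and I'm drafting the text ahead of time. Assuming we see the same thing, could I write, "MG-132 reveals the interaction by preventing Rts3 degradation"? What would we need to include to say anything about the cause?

That sentence credits one ingredient and states a probable cause as settled. Write, "Tco89 and Rts3 gave a signal on plates containing MG-132, DMSO and SDS but not on ordinary plates, probably because the mixture stabilizes Rts3."

The explanation is reasonable, since refeeding starved cultures triggers proteasomal destruction of Rts3 and the mixture markedly slows that loss. On plates, though, it could instead stabilize the bait or the released reporter transcription factor.

For your figure, put 75 µM MG-132, 0.5% DMSO and 0.003% SDS in selective and growth-control SD agar. Compare these with plain plates and plates containing only DMSO and SDS, spotting a negative control prey throughout. Score after three days at 30°C and immunoblot both fusions.

If specific growth requires the full mixture and Rts3 rises, say that the results support masking by degradation. If Rts3 does not rise, say that they suggest another drug effect. Attribute growth gained with DMSO and SDS alone to the additives, and negative control growth to background. Use the revised sentence for now, and finalize it from the blot.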